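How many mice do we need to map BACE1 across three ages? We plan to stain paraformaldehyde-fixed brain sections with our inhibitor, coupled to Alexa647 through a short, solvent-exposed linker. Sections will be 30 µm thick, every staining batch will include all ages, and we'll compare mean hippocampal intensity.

Batch variation is the usual concern, but mixing ages within batches covers that. I'd look instead at your small ligand carrying a label about its own size. Such an attachment can block contacts or create new ones, however well its site is chosen. In sensors built from hinged proteins, loops that accept small dyes can fail with fluorescent proteins, probably because the bulk hinders folding or closure.

If your inhibitor is similarly hampered, you'll be comparing background, and the ages will look alike however many mice you use.

The dye can decide whether the probe binds. On one BACE1 inhibitor, Alexa488 gives over 100 times the potency of Alexa647, whose conjugate stains live overexpressing cells but fails after fixation and in brain sections. Start with Alexa488 despite the autofluorescence, and measure its potency beside the parent. Confirm that preincubation with 2 µM unlabelled inhibitor removes staining in your sections, then estimate animal numbers from the variation in that blockable signal.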